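To harvest cells growing out of heart tissue, one loosens them with a protease and leaves the tissue to produce more. In serum-free medium, later harvests can collapse. The enzyme probably removes the dish's adhesive coating too, so new cells cannot spread and the tissue appears spent.

To learn whether a small RNA binds ribosomes, one breaks cells open and spins the extract through a sucrose gradient. A weakly bound RNA can let go on the way and appear free, although the ribosomes look excellent. Sufficient crosslinking beforehand helps to retain it.

In both cases, a procedure seems to succeed while something delicate is lost, and the loss is mistaken for biology.

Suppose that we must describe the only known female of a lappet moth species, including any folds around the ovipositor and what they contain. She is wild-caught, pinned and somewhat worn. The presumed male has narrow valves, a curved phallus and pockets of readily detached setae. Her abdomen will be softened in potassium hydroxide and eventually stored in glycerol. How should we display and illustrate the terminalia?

Displaying telescoped segments means moving them, and anything merely lodged between them may be displaced. Extension is our harvest or spin, lodged setae are the weakly bound RNA, and the cuticle is the reassuringly intact ribosome. We could describe as empty a fold that we had emptied ourselves. Since the disturbance is mechanical, however, we rely on early recording instead of crosslinking.

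In Mimallonidae, female pouches can hold loose setae, apparently from the male, and extension can drive most of them out. The evidence is sparse, and in lappet moths this is only a possibility to test. Photograph the male's setae first. With separate dishes and tools, photograph the softened female submerged and retracted, dorsally and ventrally, before brushing or flushing. Extend slowly, saving anything released by side, and retake both views to check for loss. Compare recovered setae with his and hers, and store them with the preparation.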